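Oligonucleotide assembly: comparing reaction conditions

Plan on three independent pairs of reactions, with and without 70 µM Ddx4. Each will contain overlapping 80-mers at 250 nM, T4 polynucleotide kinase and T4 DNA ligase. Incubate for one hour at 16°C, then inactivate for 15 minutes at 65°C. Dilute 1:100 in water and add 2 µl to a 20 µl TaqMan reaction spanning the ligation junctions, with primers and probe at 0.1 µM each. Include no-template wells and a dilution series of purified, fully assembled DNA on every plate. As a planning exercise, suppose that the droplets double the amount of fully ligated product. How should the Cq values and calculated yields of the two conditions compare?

Cq falls by one cycle for each doubling of starting template when amplification is fully efficient. The standards convert that shift into an amount, provided that the samples amplify as the purified DNA does.

Consider whether carryover could upset this. The 1:100 dilution and the tenfold dilution into the PCR give 1,000-fold overall. Each 80-mer is then at no more than 0.25 nM, 400 times below each primer. Ddx4 is at about 70 nM, heat-treated and far below the concentration needed for droplets, so appreciable inhibition is unlikely. Leftover oligonucleotides could anneal and be extended, but at this concentration only roughly 1% would find a partner in a cycle, and building a template across several junctions takes successive events. Ligated product amplifies exponentially from the start and will dominate unless ligation is very poor. Both conditions also begin with the same oligonucleotides. Carryover should therefore leave the comparison intact.

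Read each concentration from the standard curve on its own plate, multiply the in-well value by 1,000, and divide by 250 nM to obtain the fractional yield. Calculate the ratio within each pair, and report the mean and spread across the three pairs, with the no-template wells negative.

The Ddx4 reactions should cross the threshold about one cycle earlier (1.0 cycle at 100% efficiency, or about 1.1 at 90%), and their calculated yield should be about twice that of the reactions without Ddx4.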